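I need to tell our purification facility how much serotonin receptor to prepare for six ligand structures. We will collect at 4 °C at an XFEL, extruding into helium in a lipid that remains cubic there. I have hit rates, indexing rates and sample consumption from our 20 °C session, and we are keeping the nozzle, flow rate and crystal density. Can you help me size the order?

Normally you would scale up the warm consumption, but that assumes an unchanged stream thickness. Cold-stiffened cubic phase can extrude wider and clump under the pulses instead of detaching. The longer path may roughly double hits, giving more indexed frames even though overlapping crystals reduce the percentage indexed.

Evidence for this is sparse, so get a brief cold pilot before trimming the order. Divide the patterns required by the pilot's indexed frames per collected frame, then by the frame rate. Multiply that time by flow rate and protein concentration, and add a reserve.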